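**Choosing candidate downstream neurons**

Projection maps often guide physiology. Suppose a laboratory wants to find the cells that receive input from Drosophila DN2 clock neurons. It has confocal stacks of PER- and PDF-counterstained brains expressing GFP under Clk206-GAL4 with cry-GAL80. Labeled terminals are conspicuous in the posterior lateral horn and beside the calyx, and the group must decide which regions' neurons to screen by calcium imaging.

Terminals in the lateral horn and beside the calyx are characteristic of DN1as. Both these cells and s-LNvs can escape cry-GAL80 despite expressing CRY, so a screen based on all labeled terminals could pursue the wrong neurons' partners. Treat every Clk206 cell type as present until counterstaining shows it unlabeled. Identify somata by position and PER, set aside the DN1a arbors and PDF-positive fibers, and provisionally attribute the separable remainder to DN2s. Choose regions for imaging only after a cleaner, independent driver confirms those branches and their endpoints.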